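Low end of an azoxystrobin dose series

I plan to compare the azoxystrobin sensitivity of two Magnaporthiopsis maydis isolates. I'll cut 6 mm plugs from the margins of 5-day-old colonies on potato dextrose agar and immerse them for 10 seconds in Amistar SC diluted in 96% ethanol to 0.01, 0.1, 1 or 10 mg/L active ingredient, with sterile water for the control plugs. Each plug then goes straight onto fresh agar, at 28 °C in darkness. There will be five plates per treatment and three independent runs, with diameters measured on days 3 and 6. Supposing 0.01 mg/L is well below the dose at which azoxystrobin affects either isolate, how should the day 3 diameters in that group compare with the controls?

Let's start with what a day 3 diameter responds to: how soon hyphae leave the plug, and how fast they extend afterwards. Anything that delays the start looks like inhibition. So we imagine taking the azoxystrobin out altogether. We are left comparing plugs dipped in 96% ethanol with plugs dipped in water.

Could dipping itself stress the mycelium? Ten seconds of wetting and handling is mild, and both groups get it, so we can set that aside.

The ethanol doesn't cancel. At this strength it disrupts membranes and dehydrates exposed hyphae within seconds, and much of our young mycelium sits on the plug's surface. Diffusion carries it roughly 0.1 mm inward during the dip. We then transfer several microlitres on a plug of roughly 100 µL, so exposure continues until it evaporates or disperses. Embedded hyphae will probably survive, but regrowth takes time. Even a half-day delay would remove roughly a sixth of the outgrowth by day 3.

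We should therefore expect the 0.01 mg/L colonies to be smaller than the water controls, with some plugs possibly failing, even though the fungicide is doing nothing. The size of the deficit needs measuring, but a lag followed by normal extension between days 3 and 6 would point to solvent injury. Differences in ethanol tolerance could also masquerade as differences in isolate sensitivity. We should dilute Amistar SC in sterile water, as it is designed to be used. If we keep the ethanol, each isolate needs an ethanol-only dip as its reference.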